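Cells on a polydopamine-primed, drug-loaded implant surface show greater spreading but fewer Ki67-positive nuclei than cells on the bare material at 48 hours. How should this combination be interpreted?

Most likely the polydopamine is promoting adhesion while the drug, the coating or both slow proliferation. Suspect the drug first if it is antiproliferative, but contact with a substantial polydopamine layer can itself slow division. That effect varies between labs, so check it on your material. Arrested cells often keep growing and flatten, so greater spreading does not necessarily mean healthier cells. Differentiation, senescence or contact inhibition could also explain it.

Compare bare, polydopamine-only and drug-loaded surfaces, plus free drug on bare material, at days 1, 3 and 7. Measure cell counts, cell death and the percentage of Ki67-positive or EdU-positive nuclei, since fewer positive nuclei could simply mean fewer cells.

If only the drug groups slow down, the drug is responsible. If polydopamine alone slows growth, try briefer priming or grafting collagen onto it. Recovery after replating on plain plastic without drug indicates reversible arrest, while persistent arrest with senescence-associated β-galactosidase suggests senescence. If you need tissue integration, check differentiation markers and try a lower loading. For an antirestenotic surface, smooth muscle arrest may be the intended result.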